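A low score for the gene finder SNAP is easily mistaken for proof of inferior software. Yet training genes exported with long stretches of surrounding DNA can lower its exon accuracy while hardly affecting its rival GlimmerHMM. The reason is unknown.

Particle users face something similar. Sonicating all nanobeads alike in culture medium can clump those with amine surfaces while leaving others dispersed, so a preparation artifact passes for a property of the bead. In each case, uniform handling penalizes candidates unequally.

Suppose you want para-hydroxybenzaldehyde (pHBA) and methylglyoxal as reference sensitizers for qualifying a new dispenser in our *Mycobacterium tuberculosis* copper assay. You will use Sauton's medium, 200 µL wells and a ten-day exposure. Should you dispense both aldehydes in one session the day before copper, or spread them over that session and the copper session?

A single aldehyde session corresponds to the single export or sonicator setting. Here the penalty goes beyond weak performance, because one reference would point the wrong way and a sound dispenser might fail qualification.

Use both sessions, because timing can reverse what an aldehyde does. Methylglyoxal protects when it precedes copper and sensitizes when it accompanies it. By contrast, pHBA sensitizes after 24 hours of pretreatment and seems to protect on simultaneous addition. In the first session, dispense 1.2 mM pHBA and leave the methylglyoxal wells untreated. In the second, dispense a copper series around 30 µM, giving those wells freshly diluted methylglyoxal at a dose harmless alone. Include untreated and single-agent controls for both schedules.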